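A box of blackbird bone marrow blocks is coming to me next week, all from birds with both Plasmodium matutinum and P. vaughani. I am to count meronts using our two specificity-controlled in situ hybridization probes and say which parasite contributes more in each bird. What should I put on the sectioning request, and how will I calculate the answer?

I should flank each species pair with genus-probed sections and compare the summed species counts, A + B, with the genus mean, G, in matching regions. These probes can fall short in co-infected blackbirds, for reasons not established, so their sum could mislead me.

If plentiful counts match, ordinary shares stand. Given a consistent gap beyond genus scatter, I'll try bounds of A/G to 1 − B/G for the first species, leaving 1 − (A + B)/G unassigned. Unproven in tissue, this assumes specific probes and essentially complete genus detection. I'll then call predominance only with a lower bound clearly above half.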